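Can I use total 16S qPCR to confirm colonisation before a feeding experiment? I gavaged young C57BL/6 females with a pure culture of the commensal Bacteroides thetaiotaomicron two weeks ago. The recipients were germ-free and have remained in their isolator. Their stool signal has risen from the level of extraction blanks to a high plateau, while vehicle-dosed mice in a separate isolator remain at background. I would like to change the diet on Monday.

Yes, that is a reasonable reading. Total load misleads when recipients are conventional mice depleted with antibiotics. Their surviving bacteria regrow within days, restoring the signal whether or not the transfer worked. Those animals need sequencing to distinguish donor organisms from returning residents.

Your mice started germ-free, so they had no residents to return. A high signal sustained for two weeks reflects growth in the gut, long after the inoculum itself would have passed through.

Finish with the ordinary checks. Convert the readings to copies per gram of stool using your standard curve, run a dilution to exclude PCR inhibition, and confirm that each mouse is well above the blanks and vehicle controls on successive samples. Keep up routine isolator monitoring, including a culture or identity check, since universal primers would also detect a contaminant.

If those are in order, change the diet on Monday. You have no need to score donor and native variants, and housing the mice with donors to speed colonisation would add nothing now.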